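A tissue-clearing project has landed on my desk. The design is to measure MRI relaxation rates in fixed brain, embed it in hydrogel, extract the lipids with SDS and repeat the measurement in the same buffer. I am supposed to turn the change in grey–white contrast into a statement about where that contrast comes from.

Using one buffer won't keep water content constant. The cleared sample may occupy up to triple the space, so flat maps could reflect dilution as well as extraction.

I'll add a final session after equilibration in 47.5% 2,2′-thiodiethanol, confirming that the tissue has shrunk to about baseline volume. Taking C as white minus grey, I'll present 1 − C(after)/C(baseline) for both cleared states and both rates. Partial recovery is plausible but thinly supported, so I must look for it myself. Because the solvent also shifts rates, neither number measures lipids alone.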